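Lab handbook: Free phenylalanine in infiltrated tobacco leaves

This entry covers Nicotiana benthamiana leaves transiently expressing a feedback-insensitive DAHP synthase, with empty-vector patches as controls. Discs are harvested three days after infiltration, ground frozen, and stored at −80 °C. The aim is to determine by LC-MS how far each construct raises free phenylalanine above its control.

1. Extract the powder on ice in 2:1 methanol:chloroform, then centrifuge. These leaves may accumulate arogenate, which mild acidity turns into phenylalanine.
2. Partition the supernatant with chloroform and cold 1% 2-amino-2-methyl-1-propanol, pH 10. This step matters most, since plain water converts about half the arogenate and can inflate phenylalanine severalfold.
3. Freeze-dry the top layer and take it up in 80% methanol with 1 mM NaOH, so that it stays alkaline.
4. Run zwitterionic HILIC and quantify the peak that coelutes with a phenylalanine standard. Arogenate elutes later but produces identical ions in the instrument.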